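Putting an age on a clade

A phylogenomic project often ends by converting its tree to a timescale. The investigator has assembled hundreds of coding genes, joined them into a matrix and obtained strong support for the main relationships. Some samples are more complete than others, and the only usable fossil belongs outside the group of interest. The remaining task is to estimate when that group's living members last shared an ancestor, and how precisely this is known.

Penalized likelihood derives time from relative branch lengths. With depths in substitutions per site,

crown age ≈ calibration age × crown depth / calibrated node depth.

Thus, processing that shortens the calibrated depth by a third, leaving the crown untouched, makes the clade about half again as old. Neither a stable topology nor resampling a single alignment exposes this dependence.

To measure it, prepare at least two defensible alignments, including a codon-aware one, and reproduce any earlier pipeline. Filter each at three sample-completeness thresholds without losing the taxa defining either node. Under a constant calibration, repeat branch-length estimation, smoothing cross-validation and bootstrap dating throughout. Analyze organellar genomes separately.

Investigate conflicting intervals through depth ratios, outgroup alignments and long terminal branches, varying single steps on shared taxa. Next, vary the calibration and clock model for the highest-quality, youngest and oldest versions. Publish all estimates and intervals, giving prominence to their sensitivity range.

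How widely large shifts occur is poorly established, so each dataset needs its own check. Less movement is expected where calibrations closely bracket the crown.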